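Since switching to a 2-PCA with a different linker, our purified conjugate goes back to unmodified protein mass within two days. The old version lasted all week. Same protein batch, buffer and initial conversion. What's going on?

Most likely the new linker makes the adduct reverse faster. 2-PCA conjugation is reversible, and ring substituents affect the rate, which shows once excess reagent is removed. Recovering exactly the unmodified mass fits this, since linker cleavage would leave a fragment attached.

The other possibility is that the new reagent mostly stops at the labile imine, which has the same mass as the cyclized product. Compare both conjugates at 0, 2, 8 and 24 hours after desalting. A sharp early drop that levels off suggests imine, so try longer labeling at 37 °C. Steady loss suggests reversal.

For now, purify cold and use immediately or freeze aliquots. For a lasting fix, restore the old linker's attachment to the ring and make your changes farther out. Stability depends on the protein and reagent together, so test a few candidates on your protein before committing. Follow each for a week at storage and working temperatures, dialyzing so released reagent can't reattach.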